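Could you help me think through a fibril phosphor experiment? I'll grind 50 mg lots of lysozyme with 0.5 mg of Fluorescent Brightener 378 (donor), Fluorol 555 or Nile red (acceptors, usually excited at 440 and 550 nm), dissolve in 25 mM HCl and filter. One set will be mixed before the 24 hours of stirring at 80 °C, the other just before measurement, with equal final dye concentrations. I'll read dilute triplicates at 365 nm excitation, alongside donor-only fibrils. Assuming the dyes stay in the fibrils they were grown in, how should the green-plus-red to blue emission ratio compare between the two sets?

I'll start with distances. Fifty milligrams of lysozyme is 3.5 µmol, and 0.5 mg of dye is roughly 1 to 1.5 µmol. Even if filtration removes most of the dye, I estimate neighbours only about 4 to 8 nm apart in a shared fibril, with many pairs inside a typical 3 to 5 nm Förster radius. Separate fibrils in dilute suspension are mostly much farther apart.

Could 365 nm light excite the acceptors directly? It will to some extent, but equal dye concentrations give both sets about the same background. To mimic transfer, co-assembly would have to brighten the acceptors substantially, which seems unlikely with the same protein and heating. Reabsorption of blue light is also shared and small at low absorbance.

Fibril clumping could allow some transfer after late mixing, but few dyes would lie at those contacts, so it should only narrow the gap.

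I expect a higher green-plus-red to blue ratio in the set mixed before heating, because energy transfer weakens the donor and strengthens the acceptors. The set mixed just before measurement should be bluer, with donor intensity near that of matched donor-only fibrils and some directly excited acceptor emission.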